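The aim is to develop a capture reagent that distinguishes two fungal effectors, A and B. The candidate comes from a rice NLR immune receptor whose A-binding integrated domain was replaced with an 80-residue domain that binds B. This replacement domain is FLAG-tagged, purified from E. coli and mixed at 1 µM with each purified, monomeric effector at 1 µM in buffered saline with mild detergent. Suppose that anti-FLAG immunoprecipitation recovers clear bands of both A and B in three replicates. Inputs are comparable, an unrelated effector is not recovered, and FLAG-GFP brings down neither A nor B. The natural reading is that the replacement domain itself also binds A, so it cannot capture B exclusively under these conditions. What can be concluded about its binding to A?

It is a little surprising to see A come down with a domain chosen to bind B, so let's think about what else could put it on the beads. In a plant, the rest of the NLR or a partner protein might bridge the two. Here, though, we have the isolated domain from E. coli and purified effectors, so those partners are absent. Each effector is tested in its own mixture, which also means B cannot be carrying A along.

Could A simply stick to the resin, antibody or tag, or precipitate during incubation? Then it should appear with FLAG-GFP too, and it doesn't. Perhaps the small domain is generally sticky once removed from its receptor? The unrelated effector stays behind, which argues against that. Even if A bound through a newly exposed surface, that surface would belong to the very reagent we intend to use. A bacterial contaminant acting as a bridge is a stretch, since it would have to bind both partners selectively and be plentiful enough in purified material to give clear bands. Comparable inputs and three replicates also make a loading accident implausible.

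Then there is concentration. At 1 µM, a fairly weak interaction can give a clear band, so the domain might still strongly prefer B. These bands cannot tell us the relative affinities, or whether the full receptor would respond to A in rice. But the claim concerns only capture under these conditions. And removing the original A-binding domain never guaranteed that its replacement would be unable to bind A.

So I would accept the natural reading. The replacement domain binds A directly in this assay, and it cannot serve as a B-exclusive capture reagent under these conditions.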